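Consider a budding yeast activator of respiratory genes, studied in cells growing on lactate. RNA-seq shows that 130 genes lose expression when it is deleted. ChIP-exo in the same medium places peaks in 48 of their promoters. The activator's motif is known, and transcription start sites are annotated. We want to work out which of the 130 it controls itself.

A peak requires occupancy, then crosslinking, then antibody capture. Ignoring false peaks, P(peak) = b × s, where b is the fraction of promoters bound and s is the chance of detecting a bound one.

Peakless promoters therefore comprise bound but missed ones, b(1 − s), and unbound ones, 1 − b. Hence:

P(bound | no peak) = b(1 − s)/(1 − bs).

Calling them all indirect assumes s = 1. Yet s is roughly two thirds for Hap2/3/5, whose missed sites cluster near transcription starts. That value may not transfer, so estimate yours from independently established targets. If it held here, 48 peaks would imply 72 bound promoters, 24 of them unseen.

The procedure follows from each term. Raise s by adding another good ChIP dataset, remembering that shared obstacles can defeat both. Enrich for high b by scanning for proximal motifs, including just downstream of the start. Keep peakless genes with motifs as candidates, and call those with neither likely indirect.

Finally, bypass crosslinking and capture. If the motif contains adjacent pyrimidines, compare UV dimer formation in cells and naked DNA. A difference that disappears upon deleting the activator supports occupancy.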